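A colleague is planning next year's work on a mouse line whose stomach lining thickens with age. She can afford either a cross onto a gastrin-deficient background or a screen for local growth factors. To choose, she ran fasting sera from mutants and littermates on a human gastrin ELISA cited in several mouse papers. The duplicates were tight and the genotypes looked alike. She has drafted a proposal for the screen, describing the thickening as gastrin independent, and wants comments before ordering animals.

Hold the order, because the choice rests on an assay that has not shown it can see raised mouse gastrin. A human kit can miss established hypergastrinaemia in mice despite citations and tight duplicates. The evidence for this is limited, but one plate will test your kit.

Obtain serum from about four mice known to have high gastrin, such as mutants unable to secrete acid, and four matched normal mice, all fasted and handled alike. Include spikes and serial dilutions, taking high serum down into the normal range to see whether a doubling registers. Those checks cannot replace the control mice, since human spikes only test recognition of human hormone.

Calculate exp(mean ln positive − mean ln normal), with a Welch interval on the log scale. If the controls separate by roughly the expected amount, analyse your genotypes likewise. Otherwise, call the original result uninformative and send unthawed aliquots for a mouse-validated radioimmunoassay.

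Meanwhile, delete "gastrin independent". If gastrin proves raised, the cross becomes the direct test of your question.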